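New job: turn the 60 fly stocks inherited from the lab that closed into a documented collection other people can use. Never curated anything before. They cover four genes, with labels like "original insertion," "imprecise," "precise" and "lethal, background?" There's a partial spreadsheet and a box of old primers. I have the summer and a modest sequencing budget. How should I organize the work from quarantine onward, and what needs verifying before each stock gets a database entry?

Get the stocks safe first, and treat every label as a claim to test. Give each a permanent ID and provisional record immediately, preserving the original wording.

Quarantine for at least two generations, inspecting old vials for mites. Keep two copies on staggered schedules, flipping every two to three weeks at room temperature. Meanwhile, record markers and balancers, contact former lab members, and map the primers to the current genome, replacing any without known sequences.

Then work gene by gene, with wild-type and original insertion DNA as controls:

- For insertions, confirm the site with an element-to-flank PCR, or inverse PCR if it's unknown.
- For precise excisions, sequence across the site, since gels miss small footprints. Use homozygotes, because balancers give wild-type bands. P excision lines can also carry small indels a kilobase or two away (how often is unknown), so record a clean read as "site intact, flanks unsequenced."
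- For imprecise excisions, move primers outward until you can sequence the junction.
- For questionable lethals, cross to a deficiency and an independent lethal allele, if available. Complementation suggests the lethal lies elsewhere. Failure implicates the locus even if the site is clean.

Start those crosses straight after quarantine, and screen by PCR first so that sequencing money goes to unique or published alleles. For P excisions meant as controls, or noncomplementing ones with clean sites, sequence the whole gene, its promoter and at least 2 kb on each side of the site against the original insertion stock. Stock center lines are often cheaper to reorder.

Reserve the last two weeks for entries listing genotype, provenance, background, viability, coordinates with genome release, primers, evidence and verification date. Mark unresolved stocks as unverified, and freeze a few flies from everything for future comparisons.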